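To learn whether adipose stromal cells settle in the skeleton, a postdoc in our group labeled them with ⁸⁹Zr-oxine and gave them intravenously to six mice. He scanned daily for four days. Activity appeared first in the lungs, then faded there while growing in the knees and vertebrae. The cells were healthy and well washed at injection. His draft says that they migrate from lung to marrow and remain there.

The same images would appear if the cells died in the lungs and their zirconium traveled to bone without them. Washing cannot prevent this later release. A free-isotope control would illustrate the problem but leave his measurement contaminated.

He should rerun the experiment with intramuscular deferoxamine at 50 mg/kg, so that released metal is excreted. The first dose goes in half an hour before the cells, followed by three doses a day until the final scan, in alternating legs and under animal approval. Starting early matters because zirconium is hard to retrieve from bone, and continuing matters because leakage continues.

A parallel group should receive cells without chelator. Lung curves should agree, whereas bone signal from released metal should largely disappear with treatment. Live cells appear to keep their label, which he can verify against buffer in vitro. Free ⁸⁹Zr given with and without chelator will show how much background survives.

Finally, he should count marrow separately from bone. Marrow signal that survives chelation supports homing, although engulfed debris means it cannot prove viability.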